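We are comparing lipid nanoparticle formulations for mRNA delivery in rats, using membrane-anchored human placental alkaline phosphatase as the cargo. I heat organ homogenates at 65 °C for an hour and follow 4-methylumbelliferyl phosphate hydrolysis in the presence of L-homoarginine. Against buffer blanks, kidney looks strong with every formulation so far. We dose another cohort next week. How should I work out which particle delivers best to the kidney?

First find out what a rat kidney reads without any cargo. In mice, native kidney phosphatase activity can remain high through both heat and homoarginine, and a buffer blank cannot reveal it. That evidence is limited and may not carry over to rats, but a strong signal with every formulation makes background your first suspect.

1. Add several vehicle-dosed rats of the same strain and sex, and process their organs alongside the rest.
2. Before homogenizing, fix part of each kidney for reporter histochemistry. Stain whole pieces and sections, including vehicle kidney and a known positive tissue.
3. Convert slopes to enzyme amounts with placental phosphatase standards, then divide by protein.
4. For each formulation, subtract the vehicle kidney mean from the treated kidney mean and calculate a confidence interval.

Rank only formulations whose excess is backed by staining. If vehicle kidneys read equally high and nothing stains, report the activity as endogenous and choose no winner from it. Weak delivery could still be hidden beneath a large, variable baseline.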